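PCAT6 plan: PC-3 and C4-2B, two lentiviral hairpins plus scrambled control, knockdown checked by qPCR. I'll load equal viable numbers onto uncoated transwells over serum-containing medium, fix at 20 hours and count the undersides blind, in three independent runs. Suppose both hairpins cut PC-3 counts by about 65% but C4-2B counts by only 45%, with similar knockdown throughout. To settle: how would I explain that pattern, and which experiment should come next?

Let's start with what we count: cells that attached, crossed a pore, survived and stayed on through fixation, plus any daughters they made. If PCAT6 had nothing to do with movement, could we still get these numbers?

Slower division is the obvious candidate. With rough doubling times of 30 hours for PC-3 and 40 for C4-2B, even complete arrest for all 20 hours would lower counts by only about 37% and 29%. A more plausible one-third slowing gives about 14% and 11%. Correcting for that leaves reductions near 60% and 40%, so growth explains neither the effect nor much of the gap. Death would have to be substantial to make up the rest, which is unlikely in cells that were viable at loading and would show in a parallel plate.

Next we ask whether the two percentages are on the same footing. C4-2B generally attaches more loosely and crosses bare membranes less readily than PC-3. With low control counts, a little background can compress the effect: a true 65% reduction would read as 45% if about 30% of the control count were background. That is a lot for a well-swabbed membrane, and the raw counts will tell us whether it is credible. Still, 20 hours may catch the lines at different stages of crossing, so we shouldn't read the gap too precisely.

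Our likeliest explanation is that PCAT6 supports migration in both lines, with PC-3 relying on it somewhat more under these conditions. Androgen receptor status is a tempting reason, but these lines differ in too many ways to single it out. Next we should re-express hairpin-resistant PCAT6 in both lines, against empty vector, and repeat the transwells alongside a 20-hour viable cell count. Restored crossing with little change in cell number would tie the migration defect to the transcript.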